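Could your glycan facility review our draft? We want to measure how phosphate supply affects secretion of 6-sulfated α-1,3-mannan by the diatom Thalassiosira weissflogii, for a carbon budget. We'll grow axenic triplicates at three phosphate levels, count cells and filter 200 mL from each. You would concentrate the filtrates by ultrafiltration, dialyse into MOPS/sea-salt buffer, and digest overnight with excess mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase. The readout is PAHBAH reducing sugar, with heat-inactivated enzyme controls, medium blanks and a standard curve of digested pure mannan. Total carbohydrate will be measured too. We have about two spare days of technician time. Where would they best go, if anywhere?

Phosphate is both your experimental variable and a potential sulfatase inhibitor, so carryover could make well-supplied cultures appear to secrete less mannan. Dialysis into a common buffer should remove it, however, along with small reducing sugars. That explanation needs no separate experiment.

Could other polysaccharides inflate the signal? The enzymes provide specificity, and heat-inactivated controls subtract reducing material already present. Medium blanks cover the reagents, while axenic cultures exclude bacterial consumption. Differences in sulfation could affect digestion, but excess sulfatase and an overnight incubation limit that concern. Cell counts will help separate greater secretion from greater biomass.

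What does the standard curve leave out? Digested pure mannan calibrates the enzymes and colour reaction, but as described it never passes through ultrafiltration or dialysis. Dilute polymer can stick to membranes, escape through them or remain in the device. Such losses would lower the carbon estimate while leaving triplicates in excellent agreement.

Losses might also differ between treatments. Phosphate-limited diatoms often release more extracellular polymer, which could change membrane fouling or interfere with digestion after being concentrated alongside the mannan. Total carbohydrate cannot resolve this, because the mannan fraction is itself unknown. Poor recovery is only a risk, but a budget depends on absolute amounts, and none of the present controls measures it.

I would spend the two days on one spike-recovery test. Pool spare filtrate within each phosphate level, split it into spiked and unspiked portions, and add pure mannan at roughly the expected native concentration before ultrafiltration. Take duplicates through the whole procedure at the usual volume, and calculate recovery from the difference.

If recovery is high and similar throughout, say 85 to 115%, proceed unchanged. If it is lower but reproducible, correct each treatment by its own recovery and carry that uncertainty into the budget. If it is very low or erratic, hold the main samples and revise the concentration and cleanup step before processing them.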